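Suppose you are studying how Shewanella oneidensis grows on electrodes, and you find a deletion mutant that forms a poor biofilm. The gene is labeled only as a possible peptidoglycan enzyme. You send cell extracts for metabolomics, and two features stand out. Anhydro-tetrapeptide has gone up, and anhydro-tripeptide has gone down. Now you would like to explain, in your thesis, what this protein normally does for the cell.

Most of you would call those substrate and product, and propose a cytoplasmic L,D-carboxypeptidase. But where did the fragments come from? They came from the wall, and a wall missing a periplasmic L,D-transpeptidase sheds less tripeptide too. So look for accumulated UDP-MurNAc-tetrapeptide, which signals failed cytoplasmic trimming. Digest the wall, where lost 3-3 links and tripeptide stems implicate a transpeptidase. Then block import by deleting ampG in mutant and parent. That should erase the fragment difference if your enzyme is cytoplasmic. Do all three, because the evidence across species is thin.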